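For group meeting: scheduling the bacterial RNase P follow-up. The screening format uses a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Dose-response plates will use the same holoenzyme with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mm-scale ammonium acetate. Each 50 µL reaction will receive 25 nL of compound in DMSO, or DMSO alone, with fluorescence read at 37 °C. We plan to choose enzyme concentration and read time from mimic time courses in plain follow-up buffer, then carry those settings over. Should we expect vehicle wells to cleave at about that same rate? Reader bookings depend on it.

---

The comparison that matters is between the mimic in plain follow-up buffer and the same reaction with vehicle added. Putting 25 nL into 50 µL is a 2,000-fold dilution, so vehicle wells contain 0.05% DMSO, or about 7 mM.

DMSO can weaken RNA base pairing and alter folding, which could matter for both a ribozyme and a substrate held together as two strands. At the screen's 10% I would take a rate change seriously. Here you have two hundred times less, and the shift in duplex melting temperature should be only a few hundredths of a degree. Even with less magnesium to stabilize the RNA, that is too small to matter, as is the added volume.

Moving from 100 to 10 mM magnesium, lowering the ammonium acetate to what I read as about 100 mM, and changing substrate could all alter binding and cleavage considerably. That would undermine timings borrowed from the minihelix screen, but you are measuring them afresh with the mimic in its own buffer. Any incomplete annealing or slower turnover will already be reflected in those time courses, assuming they are also run at 37 °C.

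So yes, I would expect vehicle wells to cleave at the same rate within ordinary well variation, and I am quite confident of that. Carry the enzyme concentration and read time over as planned, and book the reader on that basis.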